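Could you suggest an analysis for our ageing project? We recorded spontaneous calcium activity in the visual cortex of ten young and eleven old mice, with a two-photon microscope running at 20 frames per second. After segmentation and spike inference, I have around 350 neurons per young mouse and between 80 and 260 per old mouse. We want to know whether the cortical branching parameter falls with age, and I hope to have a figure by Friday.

Most people would feed every neuron into multistep regression, trusting its tolerance of subsampling. That tolerance assumes spikes go missing at random. Your fixed cells, summed into 50 ms frames, can give too low a branching parameter m, so poorer yield could pass for ageing.

Here is what I would do. For each stationary recording, sum spikes per frame, find the regression slope r_k between activity k frames apart, and fit r_k = b·m^k over shared lags spanning several decay times. Repeat on many random subsets of, say, 50, 80, 125, 175 and 250 neurons, as available. Plot each mouse's m against count.

Hide the ages and choose one count where the curves flatten. Expect serious underestimation below roughly 100, although that boundary comes from a single model. Average the draws at your chosen count and compare those values as probable lower bounds. Report how many mice of each age fell short.

Since matching hasn't been validated directly, try other counts too, including 80 to bring everyone back, before trusting Friday's figure.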